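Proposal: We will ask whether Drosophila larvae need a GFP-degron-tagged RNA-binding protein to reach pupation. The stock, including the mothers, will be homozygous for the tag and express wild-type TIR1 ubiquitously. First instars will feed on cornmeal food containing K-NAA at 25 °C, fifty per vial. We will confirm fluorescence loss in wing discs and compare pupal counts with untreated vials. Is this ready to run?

Review: Many readers will ask about untagged maternal protein, but homozygous mothers will supply only the tagged form.

My concern is that one member of a family of inducers speaks for the whole family, and one tissue speaks for the larva. Related chemicals can agree in a convenient assay and disagree on the outcome of interest, since the assay samples only part of their action. A lack of effect is then hard to interpret.

If K-NAA darkens the discs and pupation proceeds, you will declare the protein unnecessary, although a different auxin might have halted growth.

This happens in C. elegans with wild-type TIR1, where the same target can cause arrest on IAA and none on K-NAA. GFP clearance doesn't identify the more effective auxin, and neither wins consistently. The evidence covers few proteins and offers no established mechanism, so I can only suspect it in flies.

Please add a separate IAA arm with its own solvent-matched food, keeping the K-NAA and untreated arms. Worms are tested at 4 mM of each, but establish tolerated fly doses with the TIR1-only stock, and include that stock in all four conditions. Image several tissues and record the stage at which any larvae stall. Count reproducible arrest on either auxin as a requirement, provided controls are healthy, and reserve a negative for normal development with verified depletion on both.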